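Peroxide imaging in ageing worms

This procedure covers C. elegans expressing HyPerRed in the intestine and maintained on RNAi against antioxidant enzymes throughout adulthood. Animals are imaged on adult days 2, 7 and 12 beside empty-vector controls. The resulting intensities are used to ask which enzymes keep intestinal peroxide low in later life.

1. Confirm in every group, at every age, that fluorescence exceeds sensorless worms and rises with added peroxide. Sustained redox disruption may extinguish sensors faster than ageing, making stressed animals look unstressed. Evidence comes from limited fly work, so this check decides whether it applies here.

2. Compare only ages where all groups pass, because age matching cannot correct unequal sensor loss.

3. Tally dark worms as unmeasurable, because their peroxide level is unknown.

4. Stain old animals for 4-hydroxynonenal, because lipid damage remains detectable after a sensor fails.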